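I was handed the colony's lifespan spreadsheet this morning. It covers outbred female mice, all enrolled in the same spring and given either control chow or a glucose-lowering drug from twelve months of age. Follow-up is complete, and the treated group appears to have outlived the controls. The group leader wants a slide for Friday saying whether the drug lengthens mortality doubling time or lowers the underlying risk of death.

I have only one enrollment, so I cannot settle that. Gompertz slope and baseline trade against each other, and a shift in early deaths could change my verdict while barely moving the hazard ratio. A tiny P value would say nothing about variation between cohorts.

My slide will show survival curves and the Cox estimate, with both parameters marked "this cohort only." I'll request an independent cohort, fit it separately, and look for effects of matching sign and similar size before classifying. There is little evidence on how often such splits hold, so I need to check ours.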